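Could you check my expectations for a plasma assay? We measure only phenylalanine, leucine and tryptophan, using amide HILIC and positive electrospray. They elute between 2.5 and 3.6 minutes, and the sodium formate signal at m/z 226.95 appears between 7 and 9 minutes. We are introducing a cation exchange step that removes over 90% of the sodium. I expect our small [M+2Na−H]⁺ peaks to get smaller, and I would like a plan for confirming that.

A hasty result could credit sodium removal for a drop that really came from losing analyte on the cartridge, so include a recovery check. Your expected direction is reasonable, though.

Adduct areas can rise after desalting when polar amino acids elute in the wake of the sodium peak, probably because their ionization recovers from heavy suppression. Your three compounds leave the column more than three minutes before the band begins. They have no suppression from that band to recover from, so go ahead with the usual expectation of smaller adducts.

1. Split a plasma pool into replicate aliquots, and prepare them with and without the cartridge.
2. Confirm sodium removal at m/z 226.95.
3. Compare absolute areas for each adduct and each protonated ion separately.
4. Estimate recovery by dividing the response of labelled standards spiked before cleanup by that of standards spiked afterwards.
5. Run an extraction blank, because cartridge plasticizers can suppress early peaks.

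If recovery is good and the protonated signals hold up, read the smaller adducts as ordinary reduced adduct formation.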